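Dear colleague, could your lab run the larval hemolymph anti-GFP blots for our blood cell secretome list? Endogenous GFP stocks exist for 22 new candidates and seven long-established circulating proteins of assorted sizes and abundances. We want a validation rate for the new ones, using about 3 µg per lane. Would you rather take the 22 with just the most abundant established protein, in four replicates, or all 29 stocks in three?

The choice turns on the fact that you want a success rate, and have nothing yet to measure it against. A test that consistently fails on certain true cases gives a low rate however often it is repeated. Only cases whose answer is already known can separate those failures from bad candidates.

With the smaller set, nine bands out of 22 would look like a mostly mistaken list. Yet this blot appears, from limited experience, capable of missing half or more of real circulating proteins, probably through effects of the tag, its removal, or antibody background. Nine might be all that a correct list could deliver.

Please send all 29, so that the seven can give us a false-negative rate. Check that their tags and processing are comparable to the candidates', and include untagged and intracellular GFP stocks. We'll use one scoring rule and count all seven, whether they show or not. If three appear, we would expect about nine of 22 true candidates to do so, with wide uncertainty. We'll report your rate beside the panel's and its Wilson interval, and mark every blank inconclusive, including those from strongly expressed genes.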